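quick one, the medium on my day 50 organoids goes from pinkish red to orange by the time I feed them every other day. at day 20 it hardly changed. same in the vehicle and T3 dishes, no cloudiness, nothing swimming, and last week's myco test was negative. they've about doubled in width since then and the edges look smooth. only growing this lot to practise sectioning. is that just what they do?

Yes, that's normal. Twice the width means roughly eight times the volume, so they make more lactate and CO2, which turns the phenol red orange. With clear medium, smooth edges and a negative myco test, I'd carry on as you are. If it starts going yellow or turns overnight, add about 50% more medium or split them between dishes.

They're also a good age for practising cryosections:

1. Fix in 4% PFA for a few hours at 4°C, then wash in PBS.
2. Leave in 30% sucrose until they sink, usually overnight.
3. Embed in OCT, freeze and cut at 14 to 20 µm, at around minus 20°C.

Big organoids often have a dead core, so a crumbly centre needn't mean your technique is off.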